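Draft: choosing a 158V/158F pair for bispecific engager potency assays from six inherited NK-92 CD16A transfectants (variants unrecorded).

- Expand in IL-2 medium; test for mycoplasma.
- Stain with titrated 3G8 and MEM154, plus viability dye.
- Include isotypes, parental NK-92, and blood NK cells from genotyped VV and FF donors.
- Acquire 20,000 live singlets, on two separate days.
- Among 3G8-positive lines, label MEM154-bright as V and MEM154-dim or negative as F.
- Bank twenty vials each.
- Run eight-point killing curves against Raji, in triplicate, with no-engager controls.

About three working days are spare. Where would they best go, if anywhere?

MEM154 binds 158V much better than 158F, and 3G8 sees both, so the antibody choice makes sense. Isotypes and parental cells define background, viability staining removes sticky dead cells, and two days of acquisition cover a bad stain. More events or repeats would add little.

What bothers me is that 3G8 serves only as a positive-or-negative gate. MEM154 brightness depends on the amount of receptor as well as the variant, and six inherited transfectants could differ widely in expression. A low-expressing V line could pass the gate, look MEM154-dim and be labelled F. The donor cells show that the antibody discriminates at their own receptor densities, but they don't supply a cutoff for lines expressing much more or less.

Would the killing curves catch the mistake? Probably not, because a V line with little receptor would tend to respond more weakly, just as an F line is expected to. The error would look like confirmation, and twenty mislabelled vials would carry it into every later potency assay.

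Taking MEM154 relative to 3G8 would help considerably and needs no new staining. Still, that ratio becomes unreliable near background, and with no records I can't be sure that both variants are present, or that the constructs lack other changes, such as a cleavage-resistant mutation. Sequencing answers those questions directly, and six samples should fit into roughly three days. NK-92 has its own genomic FCGR3A, so ordinary genotyping could report the host allele. Amplifying the coding sequence from cDNA, with parental cells alongside, should instead read the expressed transgene.

The spare days should go to Sanger sequencing that product from all six lines before banking. I'd assign V and F from the sequence, overriding the stain where they disagree, then choose the otherwise identical pair closest in 3G8 intensity, so that receptor density doesn't masquerade as an allele effect. If only one variant turns up, I'd obtain the missing one before running the curves.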